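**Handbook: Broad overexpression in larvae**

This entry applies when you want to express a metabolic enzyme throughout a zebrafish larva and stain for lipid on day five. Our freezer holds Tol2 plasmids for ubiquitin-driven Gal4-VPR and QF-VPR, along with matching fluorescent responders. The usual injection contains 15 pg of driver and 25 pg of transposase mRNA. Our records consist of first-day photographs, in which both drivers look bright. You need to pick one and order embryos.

The usual instinct is to take familiar Gal4 and order spare embryos. Spares will not help, because this Gal4-VPR mix kills essentially all embryos by day five, whereas most tolerate QF-VPR.

1. **Take QF-VPR and its QUAS responder.** With VPR held constant, Gal4's DNA-binding domain is much the more toxic, and early brightness hides this.
2. **Try 1, 3, 7.5 and 15 pg with transposase.** Use about 100 embryos each, across three clutches. The evidence comes from one laboratory, so we need our own thresholds.
3. **Run transposase alone and a frameshifted driver with transposase.** Healthy controls pin any toxicity on the expressed protein.
4. **Record normal, deformed and dead larvae through day five.** Earlier scoring misses losses.
5. **Divide the larvae needed by the healthy, fluorescent fraction of those injected, and add a margin.** If that fraction approaches zero, change the driver or promoter, since survivors probably express little.
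6. **Confirm that the enzyme is overexpressed.** A larva may be healthy simply because its driver is barely active.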